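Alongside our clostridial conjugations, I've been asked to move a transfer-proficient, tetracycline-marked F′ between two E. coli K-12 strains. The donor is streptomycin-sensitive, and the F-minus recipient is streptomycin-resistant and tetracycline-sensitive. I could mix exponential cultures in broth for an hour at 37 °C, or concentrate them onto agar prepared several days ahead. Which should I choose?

Parental carry-over is the obvious worry, but neither parent grows on both antibiotics together.

Broth does make me pause, since I'd be asking suspended cells to stay attached. Weakly joined partners probably need a surface to keep them together, which would explain why RK2 transfer into Clostridium ljungdahlii does best on well-dried agar and poorly when wet.

But this plasmid is an F′. Its long, flexible pili catch recipients in suspension and retract to form stable pairs, and efficient mating in liquid is textbook behaviour. Drying plates would only delay me. I'll mix the cultures in broth, leave them for the hour without vigorous shaking, and plate dilutions on tetracycline plus streptomycin.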